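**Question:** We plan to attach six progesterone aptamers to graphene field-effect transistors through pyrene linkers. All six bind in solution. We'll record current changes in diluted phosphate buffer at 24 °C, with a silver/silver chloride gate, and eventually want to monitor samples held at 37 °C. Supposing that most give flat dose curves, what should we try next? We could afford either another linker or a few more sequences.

**Best answer:** Before buying either, consider that your instrument detects a consequence of binding, which binding needn't always produce. Any such indirect test can make working candidates look dead. Plant biologists meet this with a fluorescent probe that should move to membranes rich in a certain lipid. It can stay put even when the lipid soars, possibly because native proteins crowd it out, so good plant lines risk being thrown away.

Progesterone is neutral, so your signal probably relies on the charged DNA rearranging near the graphene. A strand that is already folded for binding at 24 °C might capture its target without changing the current, and you would replace a usable sequence.

On hydrogel-coated organic transistors, temperature can erase a cortisol aptamer's response while binding persists, and can even reverse it. For graphene and progesterone that is only a suspicion, so test it. Repeat the titrations in triplicate at controlled temperatures from 18 to 37 °C, with a stable baseline and a nonbinding strand at each. Compare amplitudes within a device, and accept dose-dependent changes of either sign. Drop only sequences that stay flat at every temperature you could use, and determine direction and calibration at 37 °C in your sample medium.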